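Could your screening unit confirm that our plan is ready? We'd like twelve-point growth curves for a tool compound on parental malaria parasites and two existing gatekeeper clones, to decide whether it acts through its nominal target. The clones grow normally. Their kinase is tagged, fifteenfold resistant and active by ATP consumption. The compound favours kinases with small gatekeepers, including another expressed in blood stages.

Your decision rests on a total to which more than one source can contribute, and a second source can disguise damage to the first. In brain slices, for example, norepinephrine fibres keep a supposed dopamine response going after dopamine release is impaired.

Here the other kinase may be propping up growth. Gatekeeper mutants can lose half their activity unnoticed, probably through such compensation, although the evidence covers only one enzyme. A compound that inhibits the prop can show no resistance, or even sensitisation, which you would read as off-target action.

Please amend the request. Measure phosphorylation of a separate substrate at matched enzyme amounts, since ATP use can reflect autophosphorylation. Add a selective inhibitor of the other kinase, plus a second target inhibitor that spares it and that your mutant enzyme resists. We'll include an unrelated drug, and flag the comparison as confounded if, among these additions, the clones are hypersensitive only to the first.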